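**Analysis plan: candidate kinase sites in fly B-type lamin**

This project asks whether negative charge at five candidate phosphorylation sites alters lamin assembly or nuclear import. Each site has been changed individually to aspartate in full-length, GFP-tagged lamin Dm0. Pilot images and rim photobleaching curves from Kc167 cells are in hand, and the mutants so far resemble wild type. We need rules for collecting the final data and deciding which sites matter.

**Design.** Wild type and all five mutants will be tested with intact CaaX and with its cysteine replaced by serine, giving twelve constructs. The pilot cannot exclude defects, because farnesyl anchoring can preserve both rim targeting and low mobility despite poor polymerization. How often this happens is poorly known, so every site gets both versions.

**Measurements.** We will score localization in about 200 cells per construct at 24 and 48 hours. Mobile fraction, (plateau − postbleach)/(prebleach − postbleach), will be calculated by compartment, with free GFP as a reference. Sedimentation of purified protein will provide a separate assembly check.

**Primary contrasts.** Each mutant will be compared with wild type of the same farnesylation status in Kc167 cells of similar brightness.

**Decisions.** A difference in both backgrounds will count as a defect. One confined to the nonfarnesylated background will suggest a defect offset by anchoring. We will report "no detectable effect" only when both contrasts are negative, noting possible rescue by endogenous lamin. Sites lacking the nonfarnesylated contrast will remain unresolved. Cytoplasmic accumulation will be read as impaired import or retention.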